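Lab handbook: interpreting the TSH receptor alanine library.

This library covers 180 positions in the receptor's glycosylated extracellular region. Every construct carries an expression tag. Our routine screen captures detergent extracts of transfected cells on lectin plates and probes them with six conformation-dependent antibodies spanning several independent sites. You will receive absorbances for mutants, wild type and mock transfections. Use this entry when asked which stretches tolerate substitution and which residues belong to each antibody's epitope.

The plates alone cannot establish tolerance. Extraction and capture may alter epitope exposure or select certain molecules, although the mechanism is unsettled. Step 4 matters most.

1. Titrate lysate and antibodies against wild type into the linear range, because excess reagent can conceal partial losses.
2. Convert readings to 100 × (mutant − mock)/(wild type − mock). Set aside constructs with tag expression under about 40%, since scarce protein gives weak signals regardless of folding.
3. Flag possible global misfolding if all conformational antibodies read under 50%. Losses at independent sites are hard to explain by one damaged epitope.
4. Repeat the panel by flow cytometry on fixed, permeabilized cells, using titrated antibodies, identical cutoffs and a wild-type signal above five times background. This samples membrane-associated receptor and may flag many more mutants in a sensitive stretch. Include those that passed ELISA, because any missed defects are among them. If you must sample, include conserved and buried positions.
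5. Label each mutant retained in both formats, impaired in both, or format-dependent. Group the labels by structural region so that overall agreement cannot hide a local problem. Replicate to exclude scatter around the cutoff.
6. Test disagreements for surface delivery or cAMP signaling to obtain independent evidence. Lost function shows that a residue matters without proving misfolding.
7. Among unflagged mutants, nominate epitope residues where the test antibody is under 25% and noncompeting controls exceed 75%. Inspect the structure, since underlying support residues can also qualify.

Evidence for large format differences is limited, and many regions may agree, so measure the difference instead of applying a correction factor. Cell staining can also miss epitope candidates. Until step 4 is complete, record only that binding was retained after solubilization and lectin capture.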